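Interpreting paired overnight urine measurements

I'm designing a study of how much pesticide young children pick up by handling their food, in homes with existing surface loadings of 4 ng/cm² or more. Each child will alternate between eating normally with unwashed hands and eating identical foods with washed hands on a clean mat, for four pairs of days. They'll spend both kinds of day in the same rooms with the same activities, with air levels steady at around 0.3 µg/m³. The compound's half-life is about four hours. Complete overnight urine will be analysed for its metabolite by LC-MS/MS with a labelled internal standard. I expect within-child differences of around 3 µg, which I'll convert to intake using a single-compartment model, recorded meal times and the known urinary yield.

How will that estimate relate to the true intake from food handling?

The estimate should be reasonably close to the true extra intake from handling food with unwashed hands, with more uncertainty for any one child than for the group mean.

The pairing removes the main background sources. A young child breathing roughly 8 m³ a day at 0.3 µg/m³ inhales about 2.4 µg, which sounds troubling beside a 3 µg difference. However, that exposure occurs on both kinds of day, so it subtracts out, as do residues already in the identical foods and exposure shared through the same rooms and activities.

Carryover between days is also small. Twenty-four hours is six half-lives, so one day's dose contributes only about 2% as much to the following night's sample as it did to its own.

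Overnight urine captures only part of the dose, but your model accounts for that. As a rough illustration, urine formed between 8 pm and 7 am would contain about 60% of the metabolite from a 6 pm meal and 20% of that from a noon meal. Correcting for timing, urinary yield and molecular mass therefore turns the measured difference into an estimate of parent compound ingested. Complete collection avoids errors from urine dilution, and the labelled standard corrects for analytical losses and matrix effects.

Individual estimates will vary with each child's kinetics and how intake is divided among meals, while averaging four pairs will roughly halve the random day-to-day error.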